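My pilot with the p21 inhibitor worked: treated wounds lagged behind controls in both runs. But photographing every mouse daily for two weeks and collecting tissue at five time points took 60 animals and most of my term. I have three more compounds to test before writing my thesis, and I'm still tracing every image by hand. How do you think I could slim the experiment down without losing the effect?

Test all three compounds together against one shared vehicle group, with a few photography days and a single tissue collection. The five harvests drove your animal numbers, and you can measure closure without them.

1. Choose one primary endpoint now. Use the day when the gap was clear in both pilot runs, looking first at days 1 to 3. Wound-edge cells make p21 from stored mRNA within hours and seem to matter most early, so if the new compounds also target p21, start dosing shortly before wounding. Results differ between labs, so check your own curves and keep a later day, such as 5 to 7, if that is where your gap is.

2. Size the groups from the pilot's variation. Eight mice per group gives about 80% power for a difference of 1.5 standard deviations in one comparison, and you need about ten or eleven allowing for several. Vehicle, three compounds and your original inhibitor as a positive control would total about 50 to 55 mice, compared with 180 for three repeats of the pilot. Weaker effects will need more.

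3. Photograph on day 0, the primary day and two days in between, which is simply days 0 to 3 for a day 3 endpoint. Reanalyse your pilot using only those days first, to check that the effect survives in each run.

4. End on the primary day. Bisect each wound, fix half and freeze half, then process tissue only for compounds that work. You lose time to full closure, so save that for a follow-up on the best one.

5. Run two or three manageable batches, randomising every treatment within each. Compare with vehicle using Dunnett's test, include batch in the model, and average wounds within each mouse. Compounds needing different vehicles or routes need their own controls.

6. Keep tracing by hand, blinded. About 200 images is a day or two of work, probably less than validating automatic segmentation. A stylus and a Fiji macro that opens each image and saves your outline will speed it up.

Keep the wound size, splinting, age and sex as in the pilot. Before committing, check each new dose in two or three mice for tolerability, because a sick mouse also heals slowly and could look like a hit.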